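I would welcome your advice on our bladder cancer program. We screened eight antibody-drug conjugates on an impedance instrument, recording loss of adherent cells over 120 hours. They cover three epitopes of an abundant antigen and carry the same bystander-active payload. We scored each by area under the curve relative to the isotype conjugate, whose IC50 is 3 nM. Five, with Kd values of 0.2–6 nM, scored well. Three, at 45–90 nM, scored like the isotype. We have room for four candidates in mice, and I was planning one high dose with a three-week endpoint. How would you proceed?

The most important change is to stop using the impedance score as an entry requirement. Like any killing readout, it combines targeted delivery with background from pinocytosis or free payload. Estimate occupancy as C/(C + Kd), using the isotype's 3 nM IC50 for C. Your weaker three reach only about 3–6%, ignoring avidity, so the monolayer dies before they can show specificity. One of them could still be best in mice, where tight binders tend to lodge around vessels and be cleared faster through their target.

1. Test all eight for internalization and for specific cell binding after conjugation. Titrate well above Kd, reaching around 1 µM for the weakest. Reject candidates for failing these tests or for poor conjugate quality.
2. Use the impedance data, with isotype and antigen-negative controls, to describe payload sensitivity and background. Fill your four places with a spread of affinities and epitopes, including at least one qualifying moderate binder.
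3. Give equimolar doses at matched drug loading. Include the isotype conjugate to establish target dependence in the animals.
4. Replace the single high dose, at which everything may work, with roughly threefold reductions until candidates separate. Extend observation to six or seven weeks, since a three-week endpoint can miss rebound.
5. Stain tumors from satellite animals for human IgG at 24–72 hours to see how far each conjugate spreads. Measure circulating antibody for at least three weeks, because exposure can look identical in the first.
6. Choose on durable control at low doses and on tolerability. An effective conjugate may still need a different payload to be safe.

The evidence for favoring moderate affinity is slim, and does not cleanly separate affinity from epitope or format. The benefit also varies with payload, so treat this plan as a test on your own target. Check whether your antibodies recognize mouse antigen, because otherwise the model will miss target-mediated uptake in normal tissue.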